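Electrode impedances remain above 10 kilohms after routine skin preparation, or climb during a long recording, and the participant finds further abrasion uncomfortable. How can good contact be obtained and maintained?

Stop abrading and rewet the contact. Persistently high impedance usually means gel is not reaching the skin, while a gradual rise suggests drying or lifting.

1. Part the hair with a blunt applicator, fill with fresh high-chloride gel from the scalp upward, and wait five to ten minutes for the skin to hydrate. Avoid overfilling, which bridges sites.

2. Press gently on the electrode. If impedance falls, secure it with tape or elastic netting and leave slack in the lead.

3. If every channel reads high, redo the ground and reference. If only one does, swap its electrode, and clean or replace it if the fault follows.

4. For long sessions, use conductive paste in cups, cover them with tape, and check every 30 to 45 minutes, topping up as needed. Keep the room cool so sweat does not loosen them.

If readings stay at 10 to 20 kilohms, a modern high-input-impedance amplifier will usually record well, provided impedances are similar and noise is acceptable. Active electrodes tolerate higher values still and are the best fallback for sensitive skin. Move electrodes off sore spots, and keep alcohol away from them.

Before the next visit, ask the participant to wash and dry their hair and skip conditioner, oils and moisturizer.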